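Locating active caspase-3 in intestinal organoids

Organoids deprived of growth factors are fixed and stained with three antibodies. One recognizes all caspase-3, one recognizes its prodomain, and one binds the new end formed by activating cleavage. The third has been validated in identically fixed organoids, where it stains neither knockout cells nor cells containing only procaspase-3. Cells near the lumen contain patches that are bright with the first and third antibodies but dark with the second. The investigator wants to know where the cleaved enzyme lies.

Report cleaved caspase-3 in the patches, and map it using the third antibody. Extra caution is needed when cleavage is inferred solely from total staining without precursor staining. Folding or a binding partner can hide a precursor epitope in fixed cells, so that inference requires checking whether cells without cleaved protein show the same pattern. Here, however, a validated antibody detects the cut end itself. A concealed prodomain would not create that signal, so the usual reading holds and the investigator can proceed to score the patches.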